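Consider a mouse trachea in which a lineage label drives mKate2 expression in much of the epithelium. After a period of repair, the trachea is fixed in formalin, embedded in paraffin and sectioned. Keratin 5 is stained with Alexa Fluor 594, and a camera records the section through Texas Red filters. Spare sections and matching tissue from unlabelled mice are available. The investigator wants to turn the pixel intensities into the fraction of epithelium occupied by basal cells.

Ordinarily, every bright pixel is assigned to keratin 5, which assumes that processing extinguished mKate2. Yet the protein can survive, fluorescing unaided through the same filters.

A pixel therefore passes threshold if either source is bright. For stained area S, bright reporter area R and overlap O, ignoring autofluorescence, the measurement is S + R − O. Since O cannot exceed R, any error is upward.

Recovering S requires making R negligible. Stain fresh sections with Alexa Fluor 647, and confirm that DAPI-only reporter tissue, like matched unlabelled tissue, gives almost no area in that channel.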